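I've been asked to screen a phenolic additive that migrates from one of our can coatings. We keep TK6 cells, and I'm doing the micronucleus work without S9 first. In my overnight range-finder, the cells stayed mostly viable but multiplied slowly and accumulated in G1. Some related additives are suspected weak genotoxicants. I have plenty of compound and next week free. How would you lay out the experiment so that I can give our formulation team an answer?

I would dose three sets together and wash them at 4, 23 and 48 hours. Follow each wash with cytochalasin B at 4.5 µg/mL, harvesting at 27, 46 and 71 hours respectively, with controls for every harvest.

Whatever else you trim, protect the 48-hour set. Your additive slows cycling, as oestradiol does, and that hormone can escape detection after a single day's exposure at cytotoxic concentrations. Adding recovery doesn't solve this, possibly because cells must divide while the chemical is there.

Find the concentration range separately for each duration, since longer contact sometimes requires over tenfold less compound. Using wells without cytochalasin B, calculate log2(final count/initial count), adjusted for dilutions, and pick a top concentration giving half the control value. Keep everything below a million cells/mL.

Tell the formulators it is negative without activation only if every set is valid and negative. A reproducible, significant, concentration-related rise beyond historical limits counts in any set.

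I'm extrapolating from sparse oestradiol evidence, and your own comparison will show whether it applies. Any regulatory submission should explain why you exceeded the standard 1.5–2 cell cycles.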